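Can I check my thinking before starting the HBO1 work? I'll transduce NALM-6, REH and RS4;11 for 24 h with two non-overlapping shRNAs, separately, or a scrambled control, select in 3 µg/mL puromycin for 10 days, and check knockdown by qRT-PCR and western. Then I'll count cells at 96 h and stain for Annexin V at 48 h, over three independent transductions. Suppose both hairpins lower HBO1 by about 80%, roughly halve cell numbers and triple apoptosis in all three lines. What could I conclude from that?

I first ask what else the hairpins do. Each could silence unintended transcripts, but non-overlapping sequences should have different off-targets. Both would need to hit something else that produces a similar effect in all three lines, which is much less likely than their shared action on HBO1.

Then I consider the virus, any polybrene and the puromycin. All can stress lymphoblasts, and 3 µg/mL is a substantial dose, but the scrambled cells receive the same treatment. To mimic this result, both hairpin cultures would need markedly poorer resistance or more leftover dead cells. Ten days should eliminate untransduced cells, and reseeding equal viable numbers deals with carryover. If anything, that wait favours cells that tolerate knockdown and understates the effect.

Finally, pipetting and staining can raise Annexin V binding, but these suspension cells need no detachment, and shared handling would hardly triple it selectively while also halving counts.

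I would conclude that HBO1 supports the growth and survival of these three B-ALL lines in culture, with increased apoptosis contributing to the lower numbers. An shRNA-resistant rescue would strengthen that sound conclusion. Whether division also slows, whether acetyltransferase activity is required and whether normal B cells are spared remain separate questions.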